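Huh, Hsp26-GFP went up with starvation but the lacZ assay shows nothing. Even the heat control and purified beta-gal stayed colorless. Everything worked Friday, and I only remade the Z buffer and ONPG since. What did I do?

One of the two new solutions is almost certainly at fault, since purified beta-gal needs neither induction nor lysis. My first bet is the Z buffer pH, perhaps from a mix-up between the phosphate salts. Next is the ONPG being far too dilute or the wrong powder, such as IPTG or the similarly named glucoside.

Put the buffer on pH paper, where it should read 7. Then test purified enzyme with new buffer plus known good ONPG, and with known good buffer plus new ONPG, using Friday's leftovers or a neighbor's solutions. The tube that stays colorless identifies the culprit. If you have no good Z buffer, PBS with 1 mM magnesium will do for this test. Include a tube with both good reagents, and get a fresh enzyme aliquot if that fails too.

Z buffer should be 60 mM dibasic sodium phosphate, 40 mM monobasic sodium phosphate, 10 mM KCl and 1 mM magnesium sulfate at pH 7.0, with 2.7 mL of beta-mercaptoethanol per liter added on the day. Check the hydrate forms against your recipe. Omitting magnesium or mercaptoethanol usually only weakens the signal, so a complete blank suggests a wrong ingredient or a large error in amount. Make ONPG at 4 mg/mL in phosphate buffer, let it dissolve fully, and use 0.2 mL per 1 mL of sample. If you can't borrow anything, just remake both, reading each label.

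Make sure purified enzyme turns yellow within minutes before using more samples, and keep any spare cell pellets at -80°C meanwhile. Today's lacZ result says nothing about starvation, so it doesn't contradict your Hsp26-GFP increase.

Even with good reagents, lacZ driven by a synthetic heat shock element can respond well to heat yet barely register the glucose starvation that Hsp26-GFP detects. This varies between labs, so check yours with starved, unstarved and heated samples side by side. If only heat induces lacZ, keep the Hsp26-GFP result and use that reporter for starvation.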